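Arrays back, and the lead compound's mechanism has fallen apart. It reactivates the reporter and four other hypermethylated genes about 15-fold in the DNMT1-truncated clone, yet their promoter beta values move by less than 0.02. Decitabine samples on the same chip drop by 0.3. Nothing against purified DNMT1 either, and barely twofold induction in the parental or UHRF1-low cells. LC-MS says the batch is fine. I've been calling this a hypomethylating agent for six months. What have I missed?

Most likely your compound relieves chromatin repression without removing methylation, and the truncated clone is unusually dependent on that repression. In this background, class I HDAC, EZH2 or EED inhibitors alone can induce methylated genes tenfold or more, with much less effect in parental or UHRF1-low cells. Decitabine shows the arrays worked. The weak response in UHRF1-low cells hints that what matters is loss of DNMT1 protein functions, such as recruiting HDAC1/2 and EZH2, although their depletion may simply be milder.

I'd test HDAC and EZH2/EED inhibition first. Blot for acetyl-H3 after 4 to 6 hours and H3K27me3 after 72, run HDAC1 to HDAC3 and PRC2 enzyme assays, and compare with entinostat and tazemetostat (about 1 µM each) across all three lines. Add qPCR at 6, 24 and 72 hours, as induction before cells divide argues against passive demethylation. Confirm by promoter ChIP for H3K27ac gain or H3K27me3 loss. If both routes are negative, compare with LSD1 and G9a inhibitors, then fall back on RNA-seq signature matching or thermal proteome profiling.

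Second, the sensitivity could be peculiar to that clone. Try an independent DNMT1-low line, ideally with the same truncation, and add back full-length DNMT1, both active and catalytically dead. If both suppress induction, that supports a scaffolding role.

Third, arrays could miss demethylation in a few cells or at unprobed CpGs. Bisulfite amplicon sequencing across the start sites, ideally in sorted responders, would settle that.

For now, call it a reactivator of methylated genes in DNMT1-deficient cells, and tell anyone relying on the old label. Your expression data still stand, and synergy with low-dose decitabine (given first) in parental cells would give the compound a useful new direction.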